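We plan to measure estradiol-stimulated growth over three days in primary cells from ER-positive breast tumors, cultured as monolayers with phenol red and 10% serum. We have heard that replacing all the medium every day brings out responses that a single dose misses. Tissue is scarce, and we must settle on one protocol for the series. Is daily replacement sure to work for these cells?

No. It works over a few days in T47D and MCF-7, and in primary cells the benefit is possible but not established.

The reasoning starts with the measurement. If vehicle cells grow at rate g and estradiol adds d, the counts after time t are N·exp(gt) and N·exp((g + d)t). Their ratio is exp(dt).

In those lines, something released into unchanged medium raises g and lowers d. The ratio then approaches one, just as it would if background estrogen were saturating. Extra hormone does not restore d, but removing the old medium increases it. Because removal also lowers g, that term cancels only when vehicle wells share the schedule.

The argument carries over if your cells condition their medium similarly, so spend one preparation on finding out. Count after three days of vehicle or about 1.1 nM estradiol under three conditions: unchanged medium, medium and treatment completely replaced daily, and stripped serum without phenol red as a positive control. No response anywhere calls for checking ER and the stock, and a response only in stripped serum calls for using that. If the argument holds, expect a higher ratio with replacement than without, and adopt it for the series.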